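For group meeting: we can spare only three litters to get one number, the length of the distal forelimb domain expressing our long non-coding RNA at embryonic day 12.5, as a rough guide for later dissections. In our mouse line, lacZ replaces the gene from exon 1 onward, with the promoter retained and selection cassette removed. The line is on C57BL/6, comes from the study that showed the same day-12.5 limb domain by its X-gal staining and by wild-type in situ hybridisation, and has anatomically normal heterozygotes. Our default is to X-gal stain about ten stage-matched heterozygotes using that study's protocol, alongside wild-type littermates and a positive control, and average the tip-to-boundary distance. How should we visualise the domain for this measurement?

I need a rough length to guide dissections, and X-gal shows where β-galactosidase is active, so what matters is whether that boundary matches the RNA's.

Replacing a non-coding gene could remove internal regulatory elements, or disrupt something the transcript does at its own locus, and so shift the reporter pattern. β-galactosidase is also stable, so cells that stopped transcribing earlier could stay blue and lengthen the domain as the limb grows. But either effect, if large enough to mislead a dissection, would have shown up as a mismatch with wild-type in situ hybridisation, and the two gave the same domain.

Does that agreement carry over? The line, tissue, stage and staining protocol are all the same, so I am not stretching it to anything new. That also covers substrate penetration and the dependence of the boundary on staining time. The cassette is gone, so its promoter cannot interfere, and heterozygotes are anatomically normal, so their limbs should be a fair guide to wild-type distances. Wild-type littermates will reveal endogenous staining, and the positive control will reveal a failed reaction.

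Next I need to turn a pattern into a length. The limb changes quickly at this age, but the embryos are stage-matched. Fixation may shrink the tissue, though even ten percent of a domain half a millimetre long would be only 50 µm, around the precision of a hand cut.

Three litters of seven or so, from heterozygote by wild-type crosses, should give about ten heterozygotes, enough for a rough mean. Adding in situ hybridisation would spend effort repeating a comparison already made for this very domain.

I would go ahead as planned, X-gal staining the heterozygotes alongside the controls and averaging the tip-to-boundary distance.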